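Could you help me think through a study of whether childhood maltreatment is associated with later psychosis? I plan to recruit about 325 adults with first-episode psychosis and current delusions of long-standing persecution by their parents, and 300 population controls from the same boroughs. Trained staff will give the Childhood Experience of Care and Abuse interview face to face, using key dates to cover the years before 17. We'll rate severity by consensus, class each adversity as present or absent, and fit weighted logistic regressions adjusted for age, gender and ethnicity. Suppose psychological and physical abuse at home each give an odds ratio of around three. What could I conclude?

Let's write down what separates our groups. The cases have psychosis, but they have also all been selected for a delusion that their parents have long persecuted them. We then ask them whether their parents mistreated them. Patients with psychosis can generally give usable childhood histories, but here the symptom overlaps directly with the exposure, and controls have no equivalent source of error. Key dates and consensus ratings won't remove it, because both work from the same sincerely held account.

How much error would it take? Suppose, for illustration, that 15% of controls report abuse. An odds ratio of three means about 35% of cases do. We would get that with no true association if just under a quarter of unabused cases were rated as abused. In this group, that is entirely plausible.

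Even accurate accounts leave us a second problem. Real abuse may shape what a delusion is about, so selecting this theme could concentrate abused people among our cases without abuse raising the risk of psychosis at all. We therefore can't dismiss their reports as false, or generalise from them.

We could conclude only that these particular patients have about three times the odds of reporting abuse at home. We could not conclude that maltreatment is associated with later psychosis to that degree. For that, we should recruit first-episode cases regardless of delusional content, seek pre-onset records or sibling accounts equally in both groups, and check whether the association survives excluding those with delusions about their parents.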